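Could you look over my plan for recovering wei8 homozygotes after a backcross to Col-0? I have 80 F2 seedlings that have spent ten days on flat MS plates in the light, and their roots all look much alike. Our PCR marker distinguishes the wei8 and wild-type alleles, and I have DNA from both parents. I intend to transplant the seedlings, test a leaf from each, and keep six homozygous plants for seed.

Genotype every plant with your marker, and choose those carrying only the mutant allele. Your plan is sound as it stands.

Similar-looking roots would be a concern if you were using their appearance to identify mutants or to judge whether the gene matters. Flat plates in the light can mask wei8, and for those purposes you would grow seedlings upright through three days of darkness and four of constant light. Your selection rests on DNA, which reads the same however the plates were kept, so there is no reason to resow.

Transplant and label the seedlings, let them establish, and extract DNA from a small piece of each plant's leaf. Run both parental samples, a mixture of the two to represent a heterozygote, and a water blank alongside them. Repeat any faint or ambiguous reactions.

About a quarter of the F2 should be homozygous mutant, so expect around twenty. Confirm your chosen six with fresh leaf samples, allow them to self, and collect each plant's seed separately.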